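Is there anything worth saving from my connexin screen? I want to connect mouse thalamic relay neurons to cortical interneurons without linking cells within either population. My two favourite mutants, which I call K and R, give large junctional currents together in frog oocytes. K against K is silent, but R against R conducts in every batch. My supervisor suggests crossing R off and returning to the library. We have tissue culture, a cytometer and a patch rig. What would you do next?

Keep R until you have seen how it behaves in mammalian cells. Self-coupling in oocytes can be real and repeatable while being undetectable in mammalian cells and animals. Host proteins might explain this, but nobody knows. The evidence comes from a single variant, so R could still fail.

Start with the cytometer. Fuse the connexins to green or far-red fluorescent proteins, transfect separate dishes of HEK293FT cells, and mix them. Docked junctions get internalized, carrying the neighbour's label along. After gating out doublets, your score is 100 × dual-labelled cells / transfected cells.

Run K/K, R/R, K/R and each mutant against Cx36 and Cx43, about six times apiece. Known incompatible pairs set your baseline, usually around 1–3%, while compatible ones tend to give 12–25%. Look for membrane localization too, because a protein stuck inside the cell gives a misleading negative.

Next, patch about ten cell pairs per condition in a Cx43/Cx45 double knockout, since ordinary HEK cells are already coupled. From a holding potential of −45 mV, step one cell from −160 to +70 mV. Take junctional current at the largest voltage difference and compare it with untransfected knockout pairs by rank-sum tests, correcting for multiple comparisons.

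If K/R conducts while K/K and R/R remain at background, go forward despite the oocytes. Check that the uncertainty rules out a leak big enough to affect your circuit, as a nonsignificant difference alone cannot do that. If unwanted coupling shows up here too, return to the library.

Finally, compare physiology and behaviour in untreated mice and mice with K on both sides, R on both sides, or the intended pair. Only the last group should change. If faint coupling would spoil your interpretation, record directly from neighbouring R-expressing neurons. Bear in mind that docking assays cannot exclude coassembly with native Cx36.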